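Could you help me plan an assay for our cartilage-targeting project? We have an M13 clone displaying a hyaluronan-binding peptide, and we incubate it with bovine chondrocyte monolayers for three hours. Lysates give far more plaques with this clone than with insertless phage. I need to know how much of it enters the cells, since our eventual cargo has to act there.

Your extra plaques could reflect binding alone, so first clear the cell exterior. Acid and proteases are uncertain tools because the cells may give way before the capsids do. Try soluble hyaluronan as a decoy.

After two medium rinses, incubate with excess hyaluronan in fresh medium for five minutes at 37 °C, three times over. Follow with five PBS washes, brief trypsinization, pelleting and two more washes. Lyse one set for an hour at room temperature in 2% sodium deoxycholate, 10 mM Tris-HCl and 2 mM EDTA, pH 8.0, having confirmed that your clone tolerates this. Leave an otherwise identical set intact each time, and titer both.

Internalized PFU equals the lysed count minus the intact count. If the intact count is more than a small share, strengthen or repeat the competition before relying on the result.

This is borrowed from a single polysialic acid system, so you must establish your own hyaluronan dose. Choose one that brings cells loaded at 4 °C, where phage binds without entering, down to background.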